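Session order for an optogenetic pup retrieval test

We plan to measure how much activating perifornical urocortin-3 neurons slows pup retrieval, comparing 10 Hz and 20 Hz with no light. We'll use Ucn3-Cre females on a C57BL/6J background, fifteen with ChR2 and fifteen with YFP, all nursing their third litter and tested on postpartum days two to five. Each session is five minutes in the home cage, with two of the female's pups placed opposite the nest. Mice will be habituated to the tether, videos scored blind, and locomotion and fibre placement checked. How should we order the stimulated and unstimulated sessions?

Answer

What matters for order is whether one session changes the next, or whether the mice change anyway. Practice can speed retrieval, although third-litter mothers should already be near their best. Their pups also grow and call differently between days two and five. Any such drift would be confounded with frequency in a fixed ascending sequence, but it averages out if each condition appears equally often on each day.

Stimulation could also outlast the light. These neurons can release a peptide acting on stress circuitry, and a dam may remain unsettled after a trial, so I wouldn't run the conditions minutes apart. A day is a generous interval after five minutes of activation, with hours of normal nursing in between. A learned aversion is conceivable, but seems unlikely to dominate in experienced mothers at home. It doesn't justify always putting no light first, which would tie your reference condition to the youngest pups.

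The light itself warms tissue and can be seen, possibly distracting the dam more at 20 Hz. Your YFP females cover this if they receive identical sequences, and the locomotion measure addresses general slowing. Because these neurons are associated with pup-directed aggression, there is also some risk of biting. I'd expect delay or neglect much more than attack in lactating females, but end any trial immediately if a pup is threatened and score it as a failure to retrieve.

Use day two for a tethered practice session without light, then give one condition daily on days three to five, at the same hour. Within each virus group, randomly assign three females to each of off/10/20, 10/20/off and 20/off/10, and two to each of the three reversed sequences. That puts five females in every condition on every day and nearly balances what precedes it. Estimate the virus-by-condition effect with day included, treating unfinished retrievals as censored at five minutes. I'm confident that ordinary counterbalancing is enough here.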